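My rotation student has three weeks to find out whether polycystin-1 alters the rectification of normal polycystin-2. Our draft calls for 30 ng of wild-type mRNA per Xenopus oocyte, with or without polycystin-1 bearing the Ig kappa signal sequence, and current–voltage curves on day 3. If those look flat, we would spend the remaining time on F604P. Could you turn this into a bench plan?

Three weeks allows two week-long incubations, and you need that length. Wild-type PC2 gives no detectable current on days 3–5, so your draft would send the student straight to F604P. Polycystin-1 makes that mutant rectify more and pass less inward current, the reverse of its effect on wild type. This probably reflects the mutation, although dosing differs too.

**On day 0,** inject 90 ng of wild-type mRNA, alone or with polycystin-1. Set up matching groups with dominant-negative D643K at 1:1, plus water controls and spares.

**Through the week,** shake continuously, starting with ND96 and antibiotic at 16–18 °C.

**On day 7,** clamp at −50 mV in buffered 100 mM NaCl lacking added calcium. Deliver 400 ms steps from −100 to +100 mV, 20 mV apart, and plot the final current. PC2 persists during depolarization, while the smaller background decays.

Compare curve shapes for currents that exceed water controls and are suppressed by D643K. Use the remaining time to repeat the wild-type experiment in a second batch.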